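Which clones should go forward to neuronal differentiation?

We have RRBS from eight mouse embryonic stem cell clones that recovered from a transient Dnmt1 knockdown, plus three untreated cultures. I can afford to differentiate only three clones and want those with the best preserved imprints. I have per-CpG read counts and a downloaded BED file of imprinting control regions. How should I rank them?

Most people would average the CpGs inside each BED interval, but that could pass a damaged clone. Catalogue coordinates can split or truncate a region, excluding nearly all its informative sites. Before ranking, plot every covered CpG, including gaps between intervals and 1–2 kb on either side. Look for adjoining runs near 50% in all untreated cultures that collapse in affected clones. Merge or extend through those runs, stopping where the pattern or coverage ends. Rank every clone on the same revised intervals, keep the original scores alongside, and confirm decisive revisions in independent lines.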